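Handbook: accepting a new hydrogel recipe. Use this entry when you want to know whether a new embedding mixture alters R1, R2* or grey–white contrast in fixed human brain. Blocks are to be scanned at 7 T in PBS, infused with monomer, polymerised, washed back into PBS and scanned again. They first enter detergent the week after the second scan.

A paired comparison in PBS answers this question. Such comparisons mislead when contrast lost during SDS clearing is credited to lipids, because the tissue swells greatly while the lipids leave. Here both scans precede detergent, and no loss is being assigned to lipids, so follow the ordinary procedure.

1. Equilibrate the block in PBS and map both rates twice. The repeat tells you how much scans vary without any treatment.
2. Embed, remove surplus gel and wash thoroughly in PBS, so that the surrounding liquid is the same at both sessions.
3. Rescan with the original settings and sample temperature, since either can shift the measured rates.
4. Outline the same grey and white regions in both sets of maps, so that anatomical variation is not mistaken for a treatment effect.
5. Subtract the earlier values from the later ones for each tissue and for the grey–white difference. Both tissues could shift together while contrast stays constant.

Report any change exceeding the repeat variation as the effect of embedding, and judge the recipe on that basis.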